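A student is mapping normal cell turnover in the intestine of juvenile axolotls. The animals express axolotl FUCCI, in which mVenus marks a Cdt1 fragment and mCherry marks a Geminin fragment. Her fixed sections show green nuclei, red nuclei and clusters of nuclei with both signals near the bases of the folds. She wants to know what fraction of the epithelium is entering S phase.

Question 1. Why can she not simply count the nuclei with both signals?

The colors overlap at G1/S and again at G2/M, when mVenus reappears. Even after she removes mitoses by their condensed chromatin, late G2 nuclei would inflate the count.

Question 2. How can she obtain the right fraction?

She should supply EdU up to fixation for longer than G2 plus M, but not so long that labeled daughters reach G1/S. Double-positive cells at G2/M will have replicated during that interval and be labeled, whereas those at G1/S will not. A short pulse leaves both largely blank. Her answer is the number of EdU-negative double-positive nuclei divided by all epithelial nuclei.

Question 3. What must she verify before trusting it?

The split is unmeasured in intestine, and other groups report mixed results, so she should confirm the color order in live cells. She should also find EdU in mitoses and most red-only nuclei, but hardly any green-only nuclei. Unlabeled mitoses call for a longer pulse, and many labeled green nuclei call for a shorter one.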